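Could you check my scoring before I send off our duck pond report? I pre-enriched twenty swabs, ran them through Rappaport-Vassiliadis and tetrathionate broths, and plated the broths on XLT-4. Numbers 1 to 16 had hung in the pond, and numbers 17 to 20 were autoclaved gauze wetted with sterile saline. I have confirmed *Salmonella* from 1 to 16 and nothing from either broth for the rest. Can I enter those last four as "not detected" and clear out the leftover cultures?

Yes, you can. Two empty broths are insufficient when a swab has been in surface water, since both can miss *Salmonella* that remains culturable in the pre-enrichment. Had a pond swab given that result, I would have asked you to streak its pre-enrichment directly onto XLT-4 first.

Your only negatives are sterile blanks, which held no pond cells for the broths to lose. Enter them as "not detected", list them separately as controls, and report all sixteen pond swabs as positive. Save your isolates and dispose of the leftovers through your normal BSL-2 waste procedure.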